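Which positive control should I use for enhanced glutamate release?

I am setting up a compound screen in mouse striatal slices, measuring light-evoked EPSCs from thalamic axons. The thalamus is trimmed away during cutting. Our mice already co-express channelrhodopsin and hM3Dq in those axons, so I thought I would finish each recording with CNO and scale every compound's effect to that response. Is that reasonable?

It is reasonable only after you show that CNO enlarges these EPSCs. Despite exciting somata, hM3Dq can depress release when activated at terminals, which would flip the sign of your scaled results. Reports are sparse and inconsistent across labs, so let your own preparation decide.

Using otherwise untreated slices and submaximal responses, collect a steady five-minute baseline and wash in 10 μM CNO. Average the closing five minutes, compute 100 × (CNO − baseline)/baseline, and test for change in either direction. Include channelrhodopsin-only slices. Without a receptor-dependent increase, choose another positive control.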